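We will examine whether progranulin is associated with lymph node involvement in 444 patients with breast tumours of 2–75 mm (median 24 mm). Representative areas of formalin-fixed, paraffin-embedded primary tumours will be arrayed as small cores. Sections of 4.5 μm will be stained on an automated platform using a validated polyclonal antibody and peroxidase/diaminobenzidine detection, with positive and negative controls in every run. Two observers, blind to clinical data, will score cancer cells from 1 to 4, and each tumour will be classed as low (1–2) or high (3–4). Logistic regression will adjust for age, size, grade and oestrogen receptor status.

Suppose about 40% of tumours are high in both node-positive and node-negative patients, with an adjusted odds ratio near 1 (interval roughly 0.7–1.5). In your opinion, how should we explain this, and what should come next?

My first thought is to ask whether the method could have flattened a real association. A small core samples very little of a 24 mm tumour, so patchy expression would put some tumours in the wrong class. If those errors are unrelated to nodal status, they pull the odds ratio towards 1. How far? As a rough calculation, misclassifying one tumour in ten would shrink a true odds ratio of 2 to about 1.7, still outside this interval. To bring it near 1, the cores would have to say very little about their tumours. With representative areas selected and cancer cells specifically scored, I think that is unlikely, although a weak association could be blurred.

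I also wonder whether adjustment removed an effect, since progranulin might promote spread through larger size or higher grade. But the unadjusted proportions are already 40% in both groups, so there was no crude association for the model to remove. That split also shows that the stain distinguishes between tumours, rather than calling nearly all of them high or low.

I would therefore take the result at face value: high progranulin in primary tumour cells is not appreciably associated with nodal involvement in this cohort. The interval argues against a strong association while allowing roughly 30% lower to 50% higher odds. This is biologically reasonable, because a protein can support growth or survival without determining whether cells reach the nodes. I would report the crude and adjusted estimates with observer agreement, and check the original 1 to 4 scores for a trend as a secondary analysis, without searching for a better cutoff. I see no need to restain the cohort on whole sections. If follow-up is available, the useful next question is whether progranulin predicts recurrence or survival, which this result leaves open.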